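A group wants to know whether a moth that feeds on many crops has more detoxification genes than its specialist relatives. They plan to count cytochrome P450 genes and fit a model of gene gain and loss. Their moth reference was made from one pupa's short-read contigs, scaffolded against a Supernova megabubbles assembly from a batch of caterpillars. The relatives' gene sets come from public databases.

Each caterpillar carries two alleles per autosomal locus. Megabubbles writes both wherever they are phased, and scaffolding can import them into clean contigs. If a fraction f of G genes enters twice, annotation counts roughly G(1 + f). Because many or most genes, including BUSCOs, may be affected, families can appear nearly doubled.

Meaningful counts therefore require f near zero. Rescaffold using one pseudo-haplotype from one moth. Since alleles can persist even there, first examine its BUSCO duplication, half-depth regions, and length against that moth's k-mer estimate. Purge any haplotigs, recheck, and count P450s only after reannotating.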